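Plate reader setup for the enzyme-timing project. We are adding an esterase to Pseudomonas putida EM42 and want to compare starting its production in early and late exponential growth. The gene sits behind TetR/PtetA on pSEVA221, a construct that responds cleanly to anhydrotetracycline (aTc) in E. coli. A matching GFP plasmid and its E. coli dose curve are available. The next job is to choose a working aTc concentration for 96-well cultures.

1. Postpone the dose series. This cassette can be almost fully on in P. putida without aTc, despite the low-copy backbone. Expect about 1-fold induction.
2. Grow the GFP plasmid and empty pSEVA221 in both hosts. Empty-vector cells reveal whether untreated wells are already bright, and E. coli confirms that the aTc works.
3. Add zero or 0.5 µM aTc. Read fluorescence and optical density at zero, one and two hours. Subtract medium blanks and divide fluorescence by density, so growth does not resemble induction.
4. Calculate (induced − empty)/(uninduced − empty). Never blank against uninduced wells, because that makes constant expression look like none.
5. Confirm by cytometry, since wells average over cells. Overlapping bright peaks and a ratio near one indicate constitutive expression.
6. Titrate only if the peaks separate. Otherwise, replace or retune the regulator, because your early and late cultures would both make esterase throughout.

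The evidence for this failure is narrow, and labs report mixed results. Some identically named cassettes are inducible in P. putida, so check each cassette and backbone yourself.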